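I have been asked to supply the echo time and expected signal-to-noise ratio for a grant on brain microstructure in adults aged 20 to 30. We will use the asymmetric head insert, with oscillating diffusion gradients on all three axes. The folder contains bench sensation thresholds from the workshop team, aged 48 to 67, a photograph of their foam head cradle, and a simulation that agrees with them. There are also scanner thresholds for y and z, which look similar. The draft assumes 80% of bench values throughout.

Nobody has measured x in the scanner, and that is the axis likely to stimulate the face. Its threshold increases most with age and can gain some 20 mT/m per centimeter footward. An older team in an unimaged cradle could easily have used up our margin. Since b scales with amplitude squared, any shortfall lengthens my echo time and costs signal.

I will request scanner time for x, with 20–30 people of the grant's ages, fully inserted in our RF coil. Localizers will give me each glabella's offset from isocenter. I will find first sensation at several rise times and repeat 2 and 4 cm outward, since that slope is known from just one coil.

Keeping nonresponders, I will fit logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ is zero-to-peak rise time, G is amplitude, and φₖ covers centered age and offset. Solving for G at zero logit, for our ages and deepest position, gives the median to which I apply a margin. Until then, my echo time and signal estimates stay provisional.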